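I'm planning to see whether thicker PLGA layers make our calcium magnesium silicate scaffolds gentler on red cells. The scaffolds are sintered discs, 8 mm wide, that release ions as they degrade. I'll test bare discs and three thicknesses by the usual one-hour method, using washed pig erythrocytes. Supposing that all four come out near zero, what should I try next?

Look at when you take the reading before changing the discs. Your schedule comes from routine practice, while your material works at its own pace, and a lag is easily taken for a lack of effect. In some mutant mice, an implantation signal does nothing on the normal day but works a day later, once the uterus has caught up.

Your one-hour sample could be just as premature. It would understate the damage from bare discs, leaving thickness apparently irrelevant.

Degrading ceramics can show no lysis at an hour, then substantial lysis that varies with coating by 24 hours, probably because the medium keeps changing. Repeat at the same loading, with separate 1-hour and 24-hour triplicates at 37 °C. Prepare saline controls, water-lysed controls and cell-free disc blanks for each. If the overnight saline control lyses appreciably, start again with fresher cells. Report both times, and let the 24-hour values decide whether thickness matters.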